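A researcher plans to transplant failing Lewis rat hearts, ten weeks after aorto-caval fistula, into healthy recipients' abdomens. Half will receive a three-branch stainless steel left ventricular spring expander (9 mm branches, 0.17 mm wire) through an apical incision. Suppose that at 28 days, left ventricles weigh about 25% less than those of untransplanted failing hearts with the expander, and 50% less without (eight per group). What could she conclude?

An abdominal heart graft receives coronary flow from the recipient's aorta and keeps beating, but its left ventricle barely fills or ejects, so it atrophies. The spring supplies stretch and resistance to contraction. Impaired ejection would matter in a heart supporting the circulation, but this graft's perfusion does not depend on it, and contracting against resistance is the intended load. Apical injury should leave a local scar, far too small to explain ventricles half as heavy again as controls (75% versus 50% of reference weight).

Assuming ordinary variation between animals, she could conclude that the expander attenuates unloading atrophy in failing hearts, roughly halving left ventricular mass loss over 28 days.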